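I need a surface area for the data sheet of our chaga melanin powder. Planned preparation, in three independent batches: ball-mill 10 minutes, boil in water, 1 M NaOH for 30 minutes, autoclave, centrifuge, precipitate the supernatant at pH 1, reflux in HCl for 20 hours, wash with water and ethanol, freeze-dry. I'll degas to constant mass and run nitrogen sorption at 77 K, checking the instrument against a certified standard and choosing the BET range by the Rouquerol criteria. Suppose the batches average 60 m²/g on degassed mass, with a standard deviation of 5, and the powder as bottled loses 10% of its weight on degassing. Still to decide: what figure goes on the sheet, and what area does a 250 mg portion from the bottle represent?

Let's start with what the number has to describe, which is the powder in the bottle. We might worry that milling, alkali and 20 hours in refluxing acid create pores by stripping out protein and polysaccharide. They may well do so, and precipitation and freeze-drying will shape the texture too. That would matter if we were claiming a surface area for melanin inside the fungus. But we are describing the isolated product, so even if processing made every pore, those pores belong in the figure. Our three independent batches tell us how reproducibly we make them.

Next we ask whether degassing changes the material. Strong heating can decarboxylate melanin and alter its structure, but a 10% loss is quite ordinary for adsorbed water on this hygroscopic solid. To mislead us, degassing would have to shift the area by something comparable to our 8% batch spread. With mild heating under vacuum and a mass that levels off, we have no particular reason to expect that.

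That leaves us to keep the mass basis straight. Our 60 m²/g refers to degassed powder, whereas a portion weighed from the bottle is only 90% dry solid. So 250 mg contains 225 mg of degassed material, and 0.225 g times 60 m²/g gives 13.5 m². The batch standard deviation scales the same way, to about 1.1 m².

On the sheet we put a BET specific surface area of 60 ± 5 m²/g (mean ± standard deviation, three batches, nitrogen at 77 K, degassed mass basis), along with the degassing conditions, fitted pressure range and 10% mass loss. We can add that this is equivalent to 54 m² per gram as bottled. A 250 mg portion then represents about 13.5 ± 1.1 m² of nitrogen BET area.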